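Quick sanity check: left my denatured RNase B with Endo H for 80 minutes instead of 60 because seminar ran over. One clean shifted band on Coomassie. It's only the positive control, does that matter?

No, that's fine. Endo H cuts at one position in the core of RNase B's single high-mannose glycan, so once that's done, extra time changes nothing. Even overnight digests are routine.

One clean band, shifted from roughly 17 kDa to 14 or 15 kDa, is just what complete digestion looks like, so there's no need to repeat it. Note the 80 minutes in your notebook and carry on with your samples.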